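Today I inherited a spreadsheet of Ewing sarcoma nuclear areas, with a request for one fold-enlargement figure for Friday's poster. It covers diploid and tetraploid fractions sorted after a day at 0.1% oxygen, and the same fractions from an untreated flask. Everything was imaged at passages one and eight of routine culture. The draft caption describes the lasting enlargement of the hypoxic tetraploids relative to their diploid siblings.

Following that caption could give me a ratio near one despite real enlargement. Exposed diploids can develop tetraploid-sized nuclei over later passages, because sorting doesn't undo their hypoxia.

I'll confirm that the untreated diploids held steady, then divide every passage-eight median by theirs. The poster gets ratios for both exposed fractions. Evidence for this drift is slim, so I'll compare passages one and eight to see which fraction actually moved. Before calling any late culture diploid, I'll ask for current DNA cytometry and the original purity checks.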